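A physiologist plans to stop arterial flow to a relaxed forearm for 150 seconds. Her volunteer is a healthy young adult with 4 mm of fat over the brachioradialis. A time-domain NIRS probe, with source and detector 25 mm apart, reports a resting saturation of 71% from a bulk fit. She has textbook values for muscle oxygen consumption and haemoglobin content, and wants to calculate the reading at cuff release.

Reported saturation is an instrument's estimate over a mixture of tissues. As a simple illustration, write S = wM + (1 − w)F, where M is muscle saturation, F is superficial saturation and w is the effective muscle weighting. With constant w, the displayed rate of fall is

r = w × r_muscle + (1 − w) × r_surface.

Her textbook values estimate only r_muscle. They supply neither the weighting nor any distortion from the algorithm, and can overpredict r more than twofold. A continuous-wave rate, which may be around 11 points per minute, carries another device's weighting and scattering assumptions. Depth sensitivity alone therefore cannot establish that time-domain readings fall faster. Which effect explains the difference remains unsettled.

It follows that r must come from measurements with a similar instrument, spacing and muscle. For her arrangement, it is about 4 points per minute. If that slope persists,

S(t) = S(0) − rt = 71 − 4 × 2.5 = 61%.

Rates of 3 to 5 give roughly 64% to 59%. Because the reference evidence is limited, she should check r by fitting the first minute of a pilot occlusion, with the finger pulse confirmed absent.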